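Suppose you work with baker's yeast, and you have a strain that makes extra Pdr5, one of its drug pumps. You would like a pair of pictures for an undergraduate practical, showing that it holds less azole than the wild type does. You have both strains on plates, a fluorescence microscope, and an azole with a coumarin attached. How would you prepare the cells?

Most people would starve them in buffer, as for rhodamine 6G, but that risks two dark pictures. In Candida albicans, this probe needs rich medium to reveal the difference, and adding glucose to buffer won't do. So start with growing cells in YPAD, give them 1 µM for two hours, and then wash. We can't be sure baker's yeast behaves alike, so try both strains in PBS, PBS plus glucose, and YPAD first. And watch the clock. Your stain is a drug, and prolonged exposure can let more in, probably through injured membranes.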